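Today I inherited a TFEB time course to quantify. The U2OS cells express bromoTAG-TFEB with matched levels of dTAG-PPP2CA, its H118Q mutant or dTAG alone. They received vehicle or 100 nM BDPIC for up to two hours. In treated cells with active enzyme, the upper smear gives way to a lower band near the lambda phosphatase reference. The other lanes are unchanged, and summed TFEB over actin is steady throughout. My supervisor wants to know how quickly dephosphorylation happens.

Can I read the disappearing upper smear as phosphate removal? That reading goes wrong when a bridge depletes its target, as chloroalkane compounds can with TFEB-Halo. The band then fades without moving, even without an active recruited enzyme.

These cells use bromoTAG and non-covalent BDPIC, so there is no Halo-chloroalkane pairing. The signal is all accounted for lower in the lane, and the shift needs both compound and active PPP2CA. I can treat it as dephosphorylation and quantify the blots I have.

I'll subtract background, draw the same upper and lower boxes in every lane, and use the lambda reference to place the lower one. The shifted fraction is lower signal divided by upper plus lower signal. I'll plot that against time beside the vehicle values, then find when it gets halfway from baseline to plateau.

If the first treated sample is already at the plateau, I'll report that the response was complete by that time, since I couldn't resolve a half-time. The constructs and compound can stay as they are.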